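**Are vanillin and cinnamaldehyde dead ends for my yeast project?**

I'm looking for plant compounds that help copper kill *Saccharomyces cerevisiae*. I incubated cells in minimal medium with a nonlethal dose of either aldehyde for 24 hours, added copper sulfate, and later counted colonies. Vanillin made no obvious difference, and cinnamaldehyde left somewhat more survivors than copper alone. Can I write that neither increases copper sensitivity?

So far you can say that only about a 24-hour pretreatment. An aldehyde's effect on copper killing can change direction with timing. In *Mycobacterium tuberculosis*, methylglyoxal sensitizes when supplied with copper yet protects when supplied earlier, while para-hydroxybenzaldehyde sensitizes when supplied a day earlier and looks protective when supplied together with it. That knowledge covers two aldehydes in one strain background, with the protection unquantified, so you need to test what happens in yeast.

Divide one suspension between pretreatment and simultaneous addition for each compound. Hold everything in minimal medium for the same time, and add copper to both arms at once. Use several concentrations that partially kill your yeast. Each arm needs untreated, copper-only and aldehyde-only controls. Plate a wide dilution range, because survival could move either way.

For every arm and dose, take log10(combination / aldehyde only) and subtract log10(copper only / untreated). Sensitization gives a negative difference, and protection gives a positive one. Verify that aldehyde alone remains harmless. Call a compound a nonsensitizer under your conditions only if both schedules fail in independent repeats.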